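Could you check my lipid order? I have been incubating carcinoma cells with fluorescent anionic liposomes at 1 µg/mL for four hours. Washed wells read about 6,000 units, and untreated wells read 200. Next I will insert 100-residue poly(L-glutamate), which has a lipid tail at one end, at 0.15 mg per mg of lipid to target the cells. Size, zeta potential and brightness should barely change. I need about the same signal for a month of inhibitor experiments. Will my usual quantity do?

Your polymer is held by one end, at close to its maximum loading. In that arrangement it probably forms a hydrated brush that hinders cell contact. Your bare liposomes already bind, so you have signal to lose, and matching their charge will not protect it. Plan on about a tenth of their association and order roughly ten times the lipid, plus enough for a pilot.

1. Confirm the loading in the finished batch. Going above 0.15 weight equivalents produces discs or micelles, so extra polymer is no remedy.
2. Predict the reading as A + r(S − A), where A is autofluorescence, S is the total bare signal and r is association relative to bare particles. With r = 0.1, you get 200 + 0.1 × 5,800, or 780 units. Below saturation, restoring the signal takes about 1/r times the dose.
3. Plate untreated cells, bare liposomes at 1 µg/mL, and grafted liposomes at 1, 3, 10 and 20 µg/mL.
4. Subtract autofluorescence and correct for particle brightness. Within the linear range, divide grafted signal per dose by bare signal per dose to obtain your own r.
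5. Interpolate the dose that gives 6,000 units, and check viability and wash background there.
6. If the curve levels off too low, use bare liposomes or adsorb the polymer over a poly(L-arginine) layer, which may give about ten times the bare association. Do not expect that gain from adsorbing it straight onto cationic liposomes.

Run the pilot before committing the month. The tenfold estimates rest on one ovarian cancer line, and recovering signal through dose is an extrapolation. Repeat the bare comparison if you change cells or polymer, because some grafts help. Lipid-anchored hyaluronan, for instance, can increase uptake in CD44-rich liver cancer cells.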